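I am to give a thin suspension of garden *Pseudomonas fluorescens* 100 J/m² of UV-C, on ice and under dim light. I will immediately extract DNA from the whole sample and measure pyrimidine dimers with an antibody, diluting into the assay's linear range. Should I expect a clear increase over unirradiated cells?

A hefty input with no gentler comparison makes me think of overshoot. In yeast, two strong DNA nicks can expand a gene array less than a strong and a weak one. With pseudomonads, this very dose can hide mutagenesis that appears at 5 J/m², falsely suggesting that the error-prone polymerase Pol V is missing.

That loss probably arises because mutants must survive and grow to be counted. My measurement needs neither survival nor any cellular response. Dimers form directly when DNA absorbs UV, and I will collect them from doomed and surviving cells alike.

I expect a clear increase. I'll keep 100 J/m², extract promptly, and compare equal amounts of DNA with the unirradiated control.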